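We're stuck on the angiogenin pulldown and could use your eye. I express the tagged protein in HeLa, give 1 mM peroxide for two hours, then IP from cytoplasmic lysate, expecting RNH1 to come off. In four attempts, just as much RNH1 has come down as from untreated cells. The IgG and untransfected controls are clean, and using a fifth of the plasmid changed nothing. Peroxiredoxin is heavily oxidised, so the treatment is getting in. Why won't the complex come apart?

My best bet is that your IP is right and peroxide isn't releasing angiogenin. In U2OS, this treatment can inhibit RTCB, the ligase thought to reseal cut tRNAs, while leaving the complex intact. Try 100 µM menadione for two hours, which can release RNH1 through oxidation. Responses vary between labs, so check in your HeLa by comparing peroxide, menadione and 500 µM arsenite for two hours, with a tRNA half northern from parallel dishes. If only peroxide gives neither release nor halves, change the treatment.

Arsenite is a control for release, but may act independently of oxidation. Check that 5 mM N-acetylcysteine blocks menadione's effect, and confirm with a non-thiol antioxidant, since thiols react with menadione directly.

If that doesn't settle it, these are the causes I'd consider, in order:

1. Active RNH1 binds in the lysate. It is abundant and has roughly femtomolar affinity, so even a small surviving pool can capture whatever was released, even with less plasmid. Omit DTT and mercaptoethanol, rinse cells in PBS with 20 to 50 mM NEM, and include NEM in the lysis buffer to inactivate free RNH1. Check that the untreated complex survives, since NEM can disrupt it too, and titrate down if needed. Leave out commercial RNase inhibitor, which is often RNH1 itself and comes in DTT.

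2. RNH1 isn't sufficiently oxidised. Peroxiredoxins react with peroxide far faster than ordinary thiols, so their oxidation says little about RNH1. Check it directly with a PEG-maleimide shift assay at 15, 30, 60 and 120 minutes in pyruvate-free medium, since cells may have partly recovered by two hours. Blot the input and pellet too, because oxidised RNH1 can be degraded or aggregate.

3. Only a small fraction comes apart. A little free angiogenin could cleave tRNA, and a 10% drop would be invisible by co-IP. Immunodeplete RNH1 and look for angiogenin appearing in the supernatant instead.

The quickest test for binding in the lysate is to lyse treated and untreated cells with excess untagged recombinant angiogenin, enough to saturate free RNH1. Existing complexes dissociate so slowly that they should survive. If a difference now appears, binding after lysis was hiding it.

If the IP stays flat despite cleavage, move to proximity ligation in fixed cells, which avoids lysis and lets you score the nucleus and cytoplasm separately.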